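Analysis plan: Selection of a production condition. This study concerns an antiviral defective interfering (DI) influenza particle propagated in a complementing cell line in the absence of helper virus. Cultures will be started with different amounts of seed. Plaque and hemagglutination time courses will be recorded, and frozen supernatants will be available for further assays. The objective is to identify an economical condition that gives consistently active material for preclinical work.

**Rationale.** Titer will not serve as the measure of potency. Complementation removes the need for the DI segment, so particles devoid of it are expected to score in both titrations. They probably accumulate when low multiplicity makes early co-infection rare, and suppression may then decline by over an order of magnitude while titers hold.

**Samples.** We will compare production multiplicities of 0.1, 0.01, 0.001 and 0.0001 in independent preparations. Each will be represented by its peak plaque titer harvest, to avoid confounding by later decay.

**Primary endpoint.** Equal volumes will be tested for interference in non-complementing cells at a challenge multiplicity of 0.01. Suppression will be calculated as log10(control titer / treated titer), from plaques on non-complementing cells. Hemagglutination is excluded because it detects defective progeny. Any challenge at multiplicity 10 will be secondary, as it can obscure batch differences.

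**Composition.** RT-qPCR of released particles will quantify DI RNA, through a primer bridging the deletion, and essential segments 5 and 8. We will compute R = DI copies / mean reference copies. A decrease in R while the references remain concordant will be reported as suspected segment loss. Assays will be replicated to allow for 40–50% variability in qPCR and plaque counts. All segments will undergo RT-PCR for additional deletions, but a negative finding will not be taken as proof that every particle contains DI RNA.

**Decision rule.** Conditions will be ranked by suppression, with DI RNA content and plaque titer considered together as supporting evidence. RNA will not decide alone, since high multiplicity can combine ample RNA with weaker activity. Any change of seed or scale will trigger reassessment.

**Limitations.** Prior support is confined to a single construct and producer line, so no advantage of 0.01 over 0.001 is assumed. Bulk RNA does not directly show particles missing a segment. Conclusions will not extend to helper-dependent systems or to segments required for growth. Testing in MDCK cells with trypsin will largely omit interferon effects that may matter in animals.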